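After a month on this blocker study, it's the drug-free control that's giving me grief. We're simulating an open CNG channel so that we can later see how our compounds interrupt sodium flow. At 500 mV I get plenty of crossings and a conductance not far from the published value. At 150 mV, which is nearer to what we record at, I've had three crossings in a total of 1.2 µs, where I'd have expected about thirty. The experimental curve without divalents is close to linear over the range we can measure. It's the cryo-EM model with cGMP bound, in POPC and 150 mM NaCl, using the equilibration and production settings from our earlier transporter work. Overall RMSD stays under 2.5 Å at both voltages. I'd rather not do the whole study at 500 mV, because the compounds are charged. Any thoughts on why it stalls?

I suspect the gate is narrowing or drying out, especially if your transporter protocol releases all restraints. A field of 500 mV can keep a marginal pore wet, and overall RMSD won't reveal such a local change. Compare gate radius, gate water count and sodium dwell times in your existing runs.

1. If the gate narrows or dries at 150 mV, restart from the cryo-EM model and equilibrate the hydrated pore for 50 to 100 ns with the backbone restrained. In production, keep flat-bottomed distance restraints between S6 C-alpha atoms, starting around 1 kcal/mol/Å². Check that cGMP stays bound.

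2. If the gate stays wet but sodium lingers on the filter glutamates, binding is probably too strong. Check their protonation and your sodium-carboxylate NBFIX terms, then consider scaled charges.

3. If both look normal, check that the field times the full box height equals 150 mV.

Test the fix with three 400 ns replicas, which should total about thirty crossings. Use identical restraints with the compounds, leaving side chains free so that they can bind.

If it still stalls, try 250 to 300 mV and check the blocker poses at zero field, since you are right that 500 mV would bias charged compounds.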